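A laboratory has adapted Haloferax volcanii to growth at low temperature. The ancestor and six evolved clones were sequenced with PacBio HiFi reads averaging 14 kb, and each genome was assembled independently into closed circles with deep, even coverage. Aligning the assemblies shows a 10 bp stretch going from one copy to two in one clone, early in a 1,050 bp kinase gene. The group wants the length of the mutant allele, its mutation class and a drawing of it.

The right interpretation follows from which molecules could produce this result and what the reads can see of them.

1. Begin with an ancestral gene of length L containing a short stretch of length t. A copying error can place a second copy directly beside the first. The allele then has length L + t.

2. An insertion sequence of length E can also double that stretch. It joins to staggered positions on the two strands, and filling the gaps leaves one copy on each side of the element. That allele has length L + E + t, where E is typically 0.5–2 kb.

3. Consider when these could be confused. Reads much shorter than E cannot cross the element, and those inside it can map to older copies elsewhere in the reference. A short-read breseq table may then show only the doubled target. In a genome with active elements, such a call should be treated as a probable insertion until reads or flanking PCR reveal the structure.

4. Now put in this laboratory's numbers. Its accurate reads average 14 kb, several times the length of even a large insertion sequence. Individual reads cross the entire gene and continue into unique DNA on both sides. Each genome was also assembled independently, so anything lying between the two copies would appear there in the assembly. The source of the ambiguity is absent, even though Haloferax carries mobile elements.

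5. The alignment can therefore be read as it stands. With nothing between the copies, the length is L + t = 1,050 + 10 = 1,060 bp. No additional PCR is needed to look for a hidden element.

6. Ten is not a multiple of three, so the duplication shifts the reading frame. Coming early in the gene, it probably abolishes kinase function.

The group should count one small tandem duplication and draw two adjacent 10 bp boxes, with the altered reading frame marked downstream.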